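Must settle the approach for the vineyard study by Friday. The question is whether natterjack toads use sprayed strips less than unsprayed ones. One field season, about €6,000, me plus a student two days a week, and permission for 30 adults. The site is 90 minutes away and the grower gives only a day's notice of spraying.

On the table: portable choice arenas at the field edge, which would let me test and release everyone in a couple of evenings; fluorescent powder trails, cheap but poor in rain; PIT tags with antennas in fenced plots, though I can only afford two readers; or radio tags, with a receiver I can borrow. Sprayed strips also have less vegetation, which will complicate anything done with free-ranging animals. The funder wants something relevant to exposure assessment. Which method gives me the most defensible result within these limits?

I would use radio tags, following the same toads before and after spraying. Only telemetry shows where free-ranging animals feed and shelter over weeks, which is what exposure assessment needs. Comparing the change in use of sprayed and unsprayed strips also largely controls for their standing difference in vegetation.

Tag about 20 adults, keeping ten permissions for replacements. Allow roughly €3,600 for tags, €1,700 for travel and lodging, and €700 for supplies and losses. Keep tag and waist belt below about 5% of body mass, and check for rubbing every few days. Tags this small often last only three to six weeks, so concentrate your effort in a month with two or three expected applications.

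Start a week before the first likely spray and track twice weekly, taking one daytime refuge fix and two or three night fixes per toad. You will then already have a baseline when the grower calls. After each application, track for two nights as soon as re-entry is allowed, and swap the student's fixed days for flexible ones if possible.

Record vegetation cover at each fix and at nearby random points, along with rainfall. Analyse selection by strip type, cover and time since spraying, treating toads as the replicates. Reduced use just after spraying would support avoidance, whereas a constant difference could simply reflect habitat.

PIT enclosures with matched vegetation would be better for isolating the spray's effect, but two readers allow little replication. Brief arena trials risk recording only where a handled toad settles, so an hour can show no preference even for a product avoided over a full day. You would want about 24 hours per toad, which removes their convenience. Powder is a useful fallback on dry nights if belts keep slipping.

Before Friday, confirm that your permit covers transmitters, and get a quote and delivery date for tags matching the receiver. If toads are active now, spend one mild, damp night checking that you can find enough among the vines.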